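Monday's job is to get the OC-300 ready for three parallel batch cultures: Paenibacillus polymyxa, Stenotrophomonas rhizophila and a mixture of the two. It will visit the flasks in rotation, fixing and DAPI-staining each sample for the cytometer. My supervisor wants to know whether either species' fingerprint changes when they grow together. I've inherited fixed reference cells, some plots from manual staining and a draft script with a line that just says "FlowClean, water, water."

That line needs a concentration, and I'm writing in 1%. I'll make 250 mL from 2.5 mL of FlowClean and 247.5 mL of ultrapure water, and confirm that the wash and both ultrapure rinses cover the complete sample path every cycle.

If anyone read it as undiluted, or settled for 10%, we could get altered fingerprints and credit them to an interaction between the species. Cleaner residue working on the cells during staining is the probable culprit. Going undiluted wouldn't even clear cells much better than plain water.

The rotation matters too. With something like 1–4% left over from the previous flask, a pure culture may appear to contain the other species. I can't count on getting down to 0.1%.

Since 1% is only a starting point with limited backing, I'll give each strain about ten rounds of culture followed by stained water blank. Blank concentration over culture concentration, times 100, gives its carryover. Before we start, the plots must also sit within replicate variation of matched manual preparations and runs washed with water alone.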